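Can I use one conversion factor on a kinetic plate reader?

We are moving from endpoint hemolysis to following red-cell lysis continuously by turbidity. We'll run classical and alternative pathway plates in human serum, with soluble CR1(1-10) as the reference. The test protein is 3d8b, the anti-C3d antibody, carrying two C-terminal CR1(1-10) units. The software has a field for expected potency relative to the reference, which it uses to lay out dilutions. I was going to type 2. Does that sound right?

Best answer: Make two protocols, each with its own value. In human-serum hemolysis and C5b-9 ELISAs, these fusions are around 6 to 12 times as potent per mole as the monomer in the alternative pathway. They block the classical pathway well, but that big advantage doesn't carry over. Entering 2 would underrate alternative-pathway potency some three- to sixfold.

Get the values on your own reader. Run broad titrations of both proteins in each pathway, keeping serum conditions and the lysis measure the same for the pair. Fit against molar concentration of intact protein, divide the monomer's IC50 by the fusion's, and compare the two ratios. If they differ, the first thing I'd try is using each as its own pathway's expectation.

Why would they differ? Probably avidity, with both tethered units binding C3b together. Alternative convertases are built on C3b, whereas classical ones use C4b, with or without C3b. The antibody scaffold or its C3d binding could also contribute. Your settings don't depend on the answer, so enter the ratios you measure.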